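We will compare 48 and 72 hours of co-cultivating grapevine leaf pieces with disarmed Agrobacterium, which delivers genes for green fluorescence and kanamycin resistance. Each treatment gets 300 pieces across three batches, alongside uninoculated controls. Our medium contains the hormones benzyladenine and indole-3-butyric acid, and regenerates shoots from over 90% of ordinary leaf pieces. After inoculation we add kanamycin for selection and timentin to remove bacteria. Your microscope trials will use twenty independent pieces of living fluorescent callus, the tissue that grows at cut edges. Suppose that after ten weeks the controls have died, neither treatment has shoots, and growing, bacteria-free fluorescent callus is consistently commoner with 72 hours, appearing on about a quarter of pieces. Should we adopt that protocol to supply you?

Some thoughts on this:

The microscope trials need living fluorescent callus, so the protocol should be judged on that yield. A quarter of 300 pieces is about 75 separate explants, against a requirement of twenty. The binomial standard deviation is 7.5, putting a repeat run at roughly 60 to 90. Batch variation would widen that range, but even losing half of the expected material leaves a comfortable surplus. Taking one callus from each explant provides independence.

The absence of shoots is striking beside regeneration above 90% in ordinary leaf pieces. Inoculation and kanamycin can both suppress regeneration, and the grapevine cells that accept DNA are often different from those able to form shoots. This would be a serious obstacle to producing transgenic plants. Here no later step requires a shoot, and the callus is still growing at ten weeks.

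Selection is rarely perfect, so some untransformed cells may survive beside resistant neighbours, and wounded tissue can give off some fluorescence of its own. However, the uninoculated controls died, and the strongest wound autofluorescence comes from browned or dying tissue. Sustained growth on kanamycin together with green fluorescence is good evidence of transformation. A minority of nonfluorescent cells would still leave a usable specimen, since the trials do not call for a clonal line.

Longer co-cultivation could also leave more Agrobacterium behind, causing overgrowth or a misleading signal. Yet the callus is bacteria-free after ten weeks, and any trace below detection would be far too sparse to make whole pieces of tissue glow. Any damage from the extra day is already reflected in the final yield, which favoured 72 hours consistently across the batches.

Yes, adopt the 72-hour protocol as planned. It is very likely to supply well over the twenty independent pieces of living fluorescent callus that the trials require.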